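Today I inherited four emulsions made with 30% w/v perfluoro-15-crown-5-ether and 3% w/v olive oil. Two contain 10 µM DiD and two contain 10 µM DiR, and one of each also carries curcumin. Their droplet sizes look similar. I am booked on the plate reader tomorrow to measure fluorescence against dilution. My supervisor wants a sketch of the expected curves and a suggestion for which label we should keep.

My sketch should put curcumin/DiD below its control, with the two DiR curves nearly overlapping. It is tempting to overlay both pairs, since curcumin absorbs around 425 nm. However, that distance only excludes direct absorption and resonance energy transfer. Packed into the same thin oil layer, curcumin still lowers DiD's signal while leaving DiR about the same. I cannot say whether quenching, aggregation, displacement or degradation is responsible, and there is too little evidence to predict the gap precisely.

First I will check the records for identical cosolvent and processing. Then I will resuspend everything and read triplicates from neat to 1:16 in twofold water steps, at fixed gain, using 644/665 nm for DiD and 750/780 nm for DiR.

The number I need at each step is R = (loaded − blank)/(drug-free − blank). Even a dimmed sample can give a straight line, because its droplets survive dilution. I will suggest DiR provisionally, and keep it if independent batches put R at 1 within their scatter.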